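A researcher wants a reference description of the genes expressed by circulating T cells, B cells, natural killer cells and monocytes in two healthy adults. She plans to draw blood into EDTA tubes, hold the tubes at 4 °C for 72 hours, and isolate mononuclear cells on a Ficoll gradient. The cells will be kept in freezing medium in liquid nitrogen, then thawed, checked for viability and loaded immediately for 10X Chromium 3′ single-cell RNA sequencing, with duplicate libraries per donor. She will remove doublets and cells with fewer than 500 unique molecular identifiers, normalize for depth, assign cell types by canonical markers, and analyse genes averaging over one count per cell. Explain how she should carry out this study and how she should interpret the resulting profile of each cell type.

She should drop the 72-hour hold, and isolate and freeze the mononuclear cells within about two to four hours of the draw. As planned, the study would describe cold-stored cells and could not serve as a reference for circulating ones.

Refrigeration slows transcription and RNA decay unevenly, and three days is long enough to shift transcript levels. Stress-response transcripts are likely to rise relative to others, fragile monocytes may be selectively lost, and aged granulocytes will contaminate the Ficoll layer. Canonical markers should still identify all four cell types, so the data could look sound. However, viable cells can carry altered profiles, and neither count filters nor depth normalization will restore them. Duplicate libraries would agree because every sample shares the same delay.

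With prompt processing, the rest of her plan is reasonable. She should summarize each cell type by donor and read the profiles as the more abundant transcripts of cryopreserved cells from two individuals. If the delay is unavoidable, she needs a promptly processed aliquot from each donor to identify the affected genes.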